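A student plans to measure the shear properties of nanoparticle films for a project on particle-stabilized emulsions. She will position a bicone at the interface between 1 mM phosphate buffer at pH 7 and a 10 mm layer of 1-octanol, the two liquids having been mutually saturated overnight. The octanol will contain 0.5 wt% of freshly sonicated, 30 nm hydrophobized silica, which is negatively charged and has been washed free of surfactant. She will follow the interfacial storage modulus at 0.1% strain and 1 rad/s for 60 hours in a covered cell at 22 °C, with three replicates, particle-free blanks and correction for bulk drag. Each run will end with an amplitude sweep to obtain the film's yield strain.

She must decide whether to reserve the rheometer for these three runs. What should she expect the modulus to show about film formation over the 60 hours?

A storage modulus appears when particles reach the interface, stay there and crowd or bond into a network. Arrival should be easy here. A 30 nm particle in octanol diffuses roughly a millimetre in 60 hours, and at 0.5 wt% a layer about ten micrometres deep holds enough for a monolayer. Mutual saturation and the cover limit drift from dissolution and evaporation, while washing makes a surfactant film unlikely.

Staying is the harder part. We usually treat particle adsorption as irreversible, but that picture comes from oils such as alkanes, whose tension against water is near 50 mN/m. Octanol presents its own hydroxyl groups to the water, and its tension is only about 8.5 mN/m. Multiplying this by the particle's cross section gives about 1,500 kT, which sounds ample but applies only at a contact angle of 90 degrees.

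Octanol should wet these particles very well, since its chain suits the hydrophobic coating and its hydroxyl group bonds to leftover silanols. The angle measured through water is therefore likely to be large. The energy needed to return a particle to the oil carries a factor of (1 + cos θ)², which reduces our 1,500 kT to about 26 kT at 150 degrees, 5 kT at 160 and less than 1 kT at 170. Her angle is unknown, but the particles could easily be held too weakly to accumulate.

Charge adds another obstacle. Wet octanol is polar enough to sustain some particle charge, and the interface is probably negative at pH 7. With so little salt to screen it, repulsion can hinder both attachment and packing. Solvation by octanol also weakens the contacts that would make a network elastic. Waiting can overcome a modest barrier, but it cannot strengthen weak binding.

Could the modulus rise even without adsorption? The silica is in the upper liquid, so anything that sinks lands where the bicone measures. Single particles fall only about 20 micrometres in 60 hours, but micrometre clusters can fall millimetres. Sonication does not guarantee lasting stability, and saturated octanol holds several percent water, which could change the forces keeping the particles apart. The layer contains about a thousand monolayers' worth of silica, so losing just one percent would make a substantial deposit. The bicone could not distinguish that from a film, and particle-free blanks would not reveal it.

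She should therefore be prepared for a slow rise without a plateau, more likely from sediment than from adsorption. The final sweep would then give the yield strain of that sediment.

She should not reserve the 180 hours yet. She should first stand dispersions in dry and saturated octanol for 60 hours, matching the cell's depth and material, and watch for haze and deposit. Alongside that, she should compare pendant drop tension with a particle-free blank for independent evidence of adsorption.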